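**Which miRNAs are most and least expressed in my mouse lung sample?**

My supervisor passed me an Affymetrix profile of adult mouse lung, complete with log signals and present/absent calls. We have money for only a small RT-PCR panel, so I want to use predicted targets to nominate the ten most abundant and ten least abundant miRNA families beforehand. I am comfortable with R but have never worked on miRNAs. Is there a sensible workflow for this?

The usual move is to sort families by target expression and read the list backward as miRNA abundance. That would give you a plausible top ten and an unsupported bottom ten. Low targets do tend to accompany abundant miRNAs, yet high targets accompany about the same miRNA levels as middling ones, though small differences are possible.

The likely explanation is a floor, since many miRNAs in the middle are already too rare to repress noticeably. High target sets also tend toward long 3′UTRs with little GC, which may influence their signal. Spotting a brain miRNA among them would not show that the group is scarcer overall.

Build just the abundant list:

1. Filter to genes called present.
2. Assign targets with TargetScan's conserved seed matches.
3. Collapse miRNAs into seed families, dropping any with 50 or fewer expressed targets.
4. Pool every expressed predicted target as your reference.
5. Ask whether each family's log signals fall below that reference, with a one-sided Wilcoxon rank sum test and a one-sided Welch t-test.
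6. Compute the ranked ratio, which is the number of targets under the reference median divided by the number over it.
7. Take families with p < 0.1 on each test, plus a comparable number with the largest ratios. Keep those appearing on at least two lists.

See whether random gene sets do as well and whether another lung profile agrees. Also examine UTR length and GC content across the low, middle and high groups.

Put families from all three groups on your PCR panel, and compare low with middle and high with middle. A single correlation could hide the fact that only one end works. To confirm repression, inhibit a candidate and look for selective loss of its signature against controls.

Expect only modest agreement, with both misses and false alarms. You also won't distinguish miRNAs sharing a seed or see repression that affects translation alone.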